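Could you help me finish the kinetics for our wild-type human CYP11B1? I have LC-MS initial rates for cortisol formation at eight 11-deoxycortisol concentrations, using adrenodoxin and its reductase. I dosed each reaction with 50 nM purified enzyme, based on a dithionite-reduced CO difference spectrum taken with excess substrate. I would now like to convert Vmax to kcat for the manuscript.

Remeasure your enzyme first. Saturating substrate does not let dithionite reduce all CYP11B1, so your CO assay undercounts it. Missing half would double kcat.

Give a fresh aliquot 5 mM Cymal-5 instead of steroid, then dithionite and CO. Confirm that absolute spectra peak near 448 nm without 392 or 420 nm shoulders, then apply 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Alternatively, saturate unreduced enzyme with 400 µM 11-deoxycorticosterone, confirm a complete high-spin shift, and use ε393 = 96 mM⁻¹ cm⁻¹.

Divide Vmax by the corrected reaction concentration, and keep Cymal-5 out of the reactions.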